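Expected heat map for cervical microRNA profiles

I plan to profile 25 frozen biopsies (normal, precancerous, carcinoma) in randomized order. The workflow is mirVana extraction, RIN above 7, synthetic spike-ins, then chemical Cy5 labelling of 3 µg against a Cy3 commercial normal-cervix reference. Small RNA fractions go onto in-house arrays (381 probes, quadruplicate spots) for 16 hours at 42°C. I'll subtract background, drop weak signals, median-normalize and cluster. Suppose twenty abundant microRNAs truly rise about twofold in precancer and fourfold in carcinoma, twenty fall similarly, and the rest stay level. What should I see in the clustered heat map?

On a two-colour array, the biopsy and reference hybridize to the same spot, so differences in spot size and hybridization efficiency largely cancel in the Cy5/Cy3 ratio. Median normalization then removes overall differences in labelling. It suits your case because most microRNAs stay level and the changes are balanced.

Could variation between home-made arrays still create the clusters? It would have to track diagnosis or rival twofold to fourfold shifts across forty abundant microRNAs. Randomized order makes the first unlikely, while strong signals and quadruplicate spots should keep noise well below the second. Probe-specific dye bias is shared by all the biopsies, so it will not separate them.

You should therefore see two opposing blocks of about twenty microRNAs each. Relative to the normal biopsies, the rising block will be about +1 log2 unit in precancer and +2 in carcinoma, and the falling block about −1 and −2. The remaining detectable microRNAs will form a mostly neutral, lightly mottled background. Normal biopsies should lie near zero, with some offsets because the commercial reference comes from different tissue donors and carries the other dye.

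The samples should group largely by diagnosis, with normal and carcinoma furthest apart and precancer showing a paler version of the carcinoma pattern. Because precancer lies midway on the log scale, its branch could join either neighbour, although correlation-based clustering will tend to put it with carcinoma.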